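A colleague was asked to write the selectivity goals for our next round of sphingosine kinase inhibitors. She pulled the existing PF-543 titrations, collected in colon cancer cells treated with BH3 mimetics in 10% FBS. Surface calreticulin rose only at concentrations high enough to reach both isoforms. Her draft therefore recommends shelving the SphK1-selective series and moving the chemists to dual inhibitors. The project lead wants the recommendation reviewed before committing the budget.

Every titration behind this recommendation was run in ordinary FBS, which contains sphingosine-1-phosphate (S1P). That is the product the compounds are meant to deplete, and cells can obtain it from the medium while SphK1 is fully blocked. The data therefore leave the isoform unassigned and cannot yet justify dropping the selective series.

Hold the decision for one experiment. Plate for 24 hours, rinse, and titrate PF-543 in 5% delipidated FBS and 5% ordinary FBS, ideally from one lot. Treat for 20–24 hours with and without mimetics, at a dose that is submaximal in each medium. Express the combination signal relative to mimetics alone in the matching serum.

If 100 nM enhances calreticulin after lipid removal, SphK1 selectivity remains a credible goal. If micromolar doses are still required with SphK1 demonstrably inhibited, investigate SphK2 and off-target activity. Confirm either answer genetically in delipidated serum.

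Evidence for masking is thin, so test it by restoring albumin-bound S1P. The revised draft should also warn that nanomolar activity may not survive S1P-rich conditions in vivo.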